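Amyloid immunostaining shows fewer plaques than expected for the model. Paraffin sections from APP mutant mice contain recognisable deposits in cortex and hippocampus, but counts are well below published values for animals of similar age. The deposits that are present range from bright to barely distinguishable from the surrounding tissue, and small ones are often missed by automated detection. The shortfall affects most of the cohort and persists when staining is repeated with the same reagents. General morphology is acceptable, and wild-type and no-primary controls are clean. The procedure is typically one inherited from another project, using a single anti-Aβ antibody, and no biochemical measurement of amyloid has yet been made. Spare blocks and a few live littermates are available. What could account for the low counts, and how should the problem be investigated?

The likeliest cause is inadequate antigen retrieval, particularly if the inherited protocol lacks formic acid. Fixation and embedding mask aggregated Aβ, so small and diffuse deposits fade while dense ones remain visible. On adjacent sections, compare the current method, 70 to 90% formic acid for 5 to 10 minutes, and citrate at pH 6 for 20 minutes at 95°C followed by formic acid. Use charged slides and include a known positive block. A clear gain in small plaques settles it.

Next, consider the antibody. An Aβ40-specific antibody misses much of the deposition in Aβ42-dominated models, and mutations within Aβ can weaken binding, as the Arctic mutation can for mid-region antibodies such as 4G8. Add an N-terminal antibody such as 82E1 and an Aβ42-specific one to the same trial. Titrate overnight at 4°C, using fresh detection reagents and fresh dewaxing xylene, since repeating with the same reagents would reproduce any fault in them.

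The measurement may also differ from the published one. A 5 µm section contains fewer plaques than a 40 µm section, and size cutoffs strongly affect counts. Once staining is optimised, check the detection threshold against blinded manual counts, and report percentage area at matched anatomical levels.

Finally, the burden may really be lower. Confirm genotype, zygosity, age, sex and background against the reference study, and consider transgene copy loss if this is a transgenic line. Thioflavin S on a neighbouring section without formic acid is a quick cross-check, as cores that the antibody misses indicate a staining fault, although it will not show diffuse deposits.

Save the littermates until these trials are done. If counts remain low, fix one hemisphere for 24 hours and freeze the other for ELISA of insoluble Aβ40 and Aβ42, ideally alongside reference tissue. Normal levels point back to histology, while low levels point to the colony. If these are APP knock-in mice and plaques stay hazy, also compare paraformaldehyde with Bouin's fluid on a littermate's two hemispheres. Paraformaldehyde followed by formic acid can blur their N-terminal Aβ staining, although whether this lowers counts is uncertain. If the staining protocol changes, restain the whole cohort rather than pooling old and new counts.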